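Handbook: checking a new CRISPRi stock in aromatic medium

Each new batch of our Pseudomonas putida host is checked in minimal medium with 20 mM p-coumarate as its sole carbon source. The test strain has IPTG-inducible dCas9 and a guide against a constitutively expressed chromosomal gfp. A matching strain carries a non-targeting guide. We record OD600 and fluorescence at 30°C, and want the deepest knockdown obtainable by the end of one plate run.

The guide targets gfp, which the cells do not need in order to grow on p-coumarate. Add IPTG at inoculation, as usual.

Delaying induction is worth considering when a guide blocks use of the only carbon source. In that case, weakly repressed cells may outgrow the rest as the culture leaves lag, softening the phenotype. Here, a cell that represses poorly feeds no better than its neighbors. Waiting would only allow more GFP to accumulate and leave fewer divisions to remove it.

1. Wash exponential precultures of both strains in assay medium and dilute to OD600 0.1. Washing removes carried-over nutrients, and equal starting densities make the curves comparable.
2. Dispense 180 µL per well in replicate. Include medium blanks and a strain without gfp, because both the medium and the cells can contribute background fluorescence.
3. Immediately add 20 µL of 2.5 mM IPTG for 0.25 mM final, and give uninduced wells 20 µL of water. GFP is stable and is lost mainly through dilution, so every doubling under repression deepens the knockdown.
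4. Shake at 30°C and read both channels every 15 minutes for at least 24 hours. Keep the gain fixed so that early and late readings can be compared.
5. Subtract the blanks, divide fluorescence by OD, and subtract the corresponding value for the strain without gfp. This separates reporter content from cell number and autofluorescence.
6. Divide the result for the induced test strain by that for the induced non-targeting strain at similar density. One minus this ratio is the fractional knockdown. Make the same comparison for uninduced wells to reveal leaky repression.
7. Confirm that the two induced strains grow alike. Silencing gfp should not slow growth, so investigate any defect before releasing the stock.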